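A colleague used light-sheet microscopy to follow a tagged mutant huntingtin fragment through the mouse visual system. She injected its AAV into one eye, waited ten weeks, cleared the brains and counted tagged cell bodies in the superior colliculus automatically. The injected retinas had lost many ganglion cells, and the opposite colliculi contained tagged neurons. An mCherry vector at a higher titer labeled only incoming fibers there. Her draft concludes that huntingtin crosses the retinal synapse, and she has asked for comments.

The loss of ganglion cells is the detail that changes the interpretation. Their terminals were disintegrating beside the neurons being counted. Any vector released there could transduce those neurons, making them produce the fragment themselves. The microscope records the same signal whether a protein was imported or made locally.

The mCherry animals tested a healthy projection, so their clean result does not favor protein transfer, even at the higher titer. That same reporter might appear in the colliculus once the axons die. I recommend the following work.

1. Establish one damaging dose and one harmless dose. Calculate percent survival as 100 times the ganglion cell count in the injected eye divided by that in the other eye. Examine terminals with a marker specific to retinal input, since sprouting can conceal losses in general synaptic stains.

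2. Run both doses beside mCherry alone and mCherry mixed with the damaging dose. The mixture is the essential addition. Keep capsid, promoter and survival time constant, and give both mCherry groups equal total particles.

3. Count red collicular cell bodies. If they occur only with degeneration, regard the spread as nonspecific and suspect released vector. If the pathway degenerates and only huntingtin appears, despite sensitive mCherry detection, protein transfer becomes more credible.

4. Perform in situ hybridization for transgene RNA, and assay vector genomes in isolated collicular neurons. Homogenates would include retinal axons. Protein without either nucleic acid supports transfer. This check matters because support for vector release is indirect, and red cells could have absorbed leaked mCherry.

5. Report ganglion cell survival with any later treatment, because protecting the retina could lower the count simply by limiting vector escape.

For now, the draft should say that collicular neurons contained the fragment after retinal degeneration, and that either protein or vector may have moved.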